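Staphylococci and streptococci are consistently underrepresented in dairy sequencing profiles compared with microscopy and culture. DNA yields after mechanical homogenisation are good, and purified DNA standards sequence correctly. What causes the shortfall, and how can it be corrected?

The likeliest cause is incomplete lysis. These small, thick-walled cocci can survive even vigorous beating while other cells break, so total yield can look good. Purified standards bypass extraction and cannot reveal this.

Weaken their walls with enzymes before beating. The benefit varies between labs, so check it by spiking your dairy matrix with a whole-cell mock community containing both cocci, Gram-negatives and Corynebacterium. Compare the current method with these changes, using sequencing and genus-specific qPCR:

- Clear the matrix with warm 2% sodium citrate and wash the pellet, because fat and casein cushion the beads.
- Digest for 30 minutes at 37 °C with lysozyme (20 mg/mL), mutanolysin (250 U/mL) and lysostaphin (20 µg/mL). Lysozyme alone works poorly on staphylococci. Follow with proteinase K (about 0.25 mg/mL) for 30 minutes at 55 °C.
- Then beat with 0.1 mm zirconia beads, as larger beads are inefficient for cocci. Compare 10 seconds at 4 m/s with three 60-second cycles at about 6 m/s, cooling between them.

Adopt the treatment that comes closest to the mock's known composition. Gentle beating can under-recover Corynebacterium, while hard beating shears DNA and can under-represent Gram-negatives.

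If improved lysis makes no difference, check for cells lost in the discarded cream. Staphylococcus aureus in particular associates with fat, so extract that fraction separately and include it if positive. If qPCR recovery is good but profiles remain low, check primer coverage and classification for your species, which the standard may lack. Expect some residual disagreement, because sequencing reports relative gene abundance and includes dead cells.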